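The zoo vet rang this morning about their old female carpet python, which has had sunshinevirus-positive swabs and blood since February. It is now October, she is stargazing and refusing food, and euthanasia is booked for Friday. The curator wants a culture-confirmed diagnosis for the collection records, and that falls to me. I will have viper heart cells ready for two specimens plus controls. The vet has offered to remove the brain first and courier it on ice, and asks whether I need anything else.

What I need most may already be in the zoo's freezer. Her brain will probably show lesions, but eight months in, it is unlikely to give me an isolate. I'll ask for it in formalin, along with lung.

Oral-cloacal swabs are the better bet, largely because I can choose among dates. Loads wander and are often lower by this stage, so Friday's swab alone would be a gamble. I'll request all the frozen swab fluid back to February, plus several fresh combined swabs in buffered saline this week. Whichever has the most virus by qPCR gets my first culture.

It will be dirty, which is manageable. I'll vortex it, spin out debris, pass it through a 0.45 µm filter and keep antibacterials and antifungals in the medium. For the second culture I want unfixed liver and kidney, which I'll pool, homogenise and clarify.

Then come weekly passages, checks for syncytia and supernatant qPCR, with an uninfected snake's samples alongside. I'll freeze the leftovers so that the runner-up swab is available if both fail.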